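One band on an antibody blot can contain a protein with two phosphates and the same protein with one. A drug that removes a phosphate depletes the first form and replenishes the second, so the band misleadingly holds steady.

Likewise, cultured cells labelled "dividing" before a stress include some that then stop and survive better, masking the vulnerability of the rest. Effects shrink when differently behaving subsets are counted together.

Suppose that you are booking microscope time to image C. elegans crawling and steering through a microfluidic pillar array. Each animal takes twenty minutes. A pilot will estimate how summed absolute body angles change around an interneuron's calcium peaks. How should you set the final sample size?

The calculation would rest on a pooled quantity, whose constituents can neutralise each other. Undulation and turning share the total as the protein forms share a band, or the cells a label. They tend to vary inversely on agarose, and may among pillars, making the study seem to need impossibly many animals. Size it on the separate modes:

1. Compute eigenworms, the principal components of posture, from wild-type animals in the device.
2. Reconstruct undulation from the first two, leaving the remainder as turning.
3. Confirm that undulation forms travelling waves and turning follows path curvature.
4. Average each mode's summed absolute angles around peaks during forward movement.
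5. Calculate sample size from each mode's variation between animals and the smallest change worth detecting.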